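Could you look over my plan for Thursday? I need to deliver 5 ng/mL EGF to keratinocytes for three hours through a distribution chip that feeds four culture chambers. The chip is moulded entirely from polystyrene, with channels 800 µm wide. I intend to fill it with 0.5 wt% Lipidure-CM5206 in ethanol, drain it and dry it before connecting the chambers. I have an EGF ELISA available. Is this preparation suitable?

A hasty switch to chloroform would ruin your chip. Ethanol is a concern when the walls are PDMS, where it can leave protein adsorption almost unchanged. There, 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform gives lasting protection, probably because swelling traps the chains.

Your channels are polystyrene, which is routinely coated from ethanol and is attacked by chloroform. Go ahead with filling, draining and drying, then rinse with sterile buffer. Leave the culture chambers uncoated so that the cells attach, and confirm delivery by comparing inlet and outlet EGF.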